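Setting soil moisture is meant to give test earthworms enough water to breed. The customary percentage of holding capacity was chosen for artificial soil. Natural soils lock more water in fine pores, so a correctly followed recipe can leave the worms too dry.

Automatic vessel counting has a comparable weakness. A program taught on eye and chick membrane photographs may find many false junctions inside a wide, fluorescent skin vessel, perhaps because it looks unlike the training examples. Both methods quietly assume that new samples are like those used to develop them.

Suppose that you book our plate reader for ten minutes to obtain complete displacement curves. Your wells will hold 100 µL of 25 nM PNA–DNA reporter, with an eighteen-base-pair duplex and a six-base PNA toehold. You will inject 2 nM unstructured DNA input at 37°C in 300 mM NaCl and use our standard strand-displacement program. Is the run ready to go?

A standard program has a history, and when the sample changes, its settings still reflect the old samples. Ten minutes and six bases suit all-DNA reactions, which are the artificial soil or training images of this field. Your PNA reporter will be much slower. You would collect only the start of each curve, and might blame a faulty synthesis.

Please revise the reporter and the booking. Under your conditions, the rate continues to climb up to a ten-base PNA toehold, where it only approaches 10⁵ M⁻¹s⁻¹. Use all ten bases. If length is a constraint, shorten the duplex by up to four pairs, provided it remains stable.

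At 25 nM, expect 90% signal after fifteen minutes at best, and allow about fifty. Book ninety minutes for the first run, read every 30 seconds, and bring a fully reacted control, because a slow trace can look finished. Size later bookings from that run.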